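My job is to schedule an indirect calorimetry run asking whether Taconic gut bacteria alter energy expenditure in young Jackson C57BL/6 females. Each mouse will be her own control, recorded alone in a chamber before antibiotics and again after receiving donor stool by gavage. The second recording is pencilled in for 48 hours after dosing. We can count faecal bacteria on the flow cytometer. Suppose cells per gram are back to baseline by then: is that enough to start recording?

It isn't, because the cytometer counts cells without telling me whose they are. In Jackson females, numbers bounce back within a day of gavage, and about four days after antibiotics stop even with no transfer. Taconic-like stool composition takes roughly a week, so at 48 hours I would be recording a community still in transition.

Sharing a cage with a donor gets stool there in one day. But my chambers take one mouse each, and it isn't established that the resemblance lasts once the donor leaves. I need only donor-like stool and can move the booking, so waiting suits this design.

I'll gavage on two consecutive days. First, a few mice will go through a four-week rehearsal with the same housing, chamber stay included. I'll sequence stool 16S, covering the recording day, and compare donor-specific and native variants with untreated Jackson and Taconic animals. A reciprocal arm would need a separate rehearsal, since gavage can succeed one way and fail the other.

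I'm rebooking for at least a week after the second dose, with composition checked before recording.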